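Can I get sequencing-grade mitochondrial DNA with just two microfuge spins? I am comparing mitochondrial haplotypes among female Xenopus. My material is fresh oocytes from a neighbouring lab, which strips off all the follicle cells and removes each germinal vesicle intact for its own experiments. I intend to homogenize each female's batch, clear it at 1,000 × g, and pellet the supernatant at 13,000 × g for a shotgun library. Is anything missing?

Your plan is fine. Two spins can fall short when nuclear DNA stays suspended after the first and then sediments with the mitochondria. Moth thorax is such a material, and there one adds a tuned spin near 6,000 × g, discards its pellet, and recovers mitochondria from the supernatant.

Your oocytes, though, arrive without germinal vesicles, which are their nuclei, and without the nucleated follicle cells around them. There is essentially no nuclear DNA for an extra spin to remove, and adding one would cost you mitochondria. Go ahead in the ordinary way.

1. Rinse each batch in ice-cold isolation buffer, such as 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Handle the opened cells gently so that you keep their cytoplasm, and keep different females separate.
2. Homogenize in fresh buffer with a few gentle Dounce strokes.
3. Centrifuge for 10 minutes at 1,000 × g and 4 °C to bring down yolk and debris. Draw off the supernatant, avoiding both the pellet and the floating lipid. Repeat if much yolk carries over.
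4. Centrifuge that supernatant for 10 minutes at 13,000 × g and 4 °C, and keep the pellet.
5. Extract it with proteinase K and your usual DNA cleanup. Include RNase, because oocytes are rich in RNA.
6. Measure the yield with a fluorescent dye specific for double-stranded DNA, and build the libraries.

As with any new sample type, sequence one library shallowly and map it to the mitochondrial reference before settling the pooling. Mean coverage is the number of mapped bases divided by the mitochondrial genome length, so you can scale directly to the depth you need.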